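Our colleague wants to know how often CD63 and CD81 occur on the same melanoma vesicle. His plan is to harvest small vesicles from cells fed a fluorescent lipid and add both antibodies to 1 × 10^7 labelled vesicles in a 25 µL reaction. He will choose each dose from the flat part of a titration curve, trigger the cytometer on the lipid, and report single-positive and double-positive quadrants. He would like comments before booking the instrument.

The CD63-positive percentage of melanoma vesicles can depend on the volume they are stained in, even when the antibody appears saturating. With at least one antibody and cell line, 1 × 10^7 labelled vesicles at 10 µg/mL anti-CD63 score about fourfold lower in 25 µL than in 100 µL. The CD81 percentage does not shift significantly.

That imbalance matters for quadrants. A vesicle carrying both proteins whose CD63 goes undetected is scored as CD81-only, so he could conclude that the markers mostly occupy separate vesicles. His titration would give no warning, because raising anti-CD63 to 20 µg/mL in 25 µL recovers no significant part of the loss. A normal CD81 result would be no reassurance either.

I recommend the following changes.

1. Measure the input as lipid-labelled events on the cytometer. These are only a subset of all the particles present.
2. Bring 1 × 10^7 of them to a final 100 µL, since the two antibodies have to share a tube.
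3. Include 1,000 ng of anti-CD63 and 500 ng of anti-CD81, giving 10 and 5 µg/mL. The amounts must grow with the volume, so he should budget for four times as much antibody.
4. Incubate for 45 minutes at room temperature before any fixation, with matched isotype controls in parallel.
5. Wash, dilute and acquire all tubes alike. Describe the double positives as those detected, because even this volume is not known to label every vesicle.

His particular clones and fluorophores may or may not be sensitive to volume. To find out, he should stain 1 × 10^7 vesicles from one preparation in each volume, ideally three times over, holding antibody concentrations and subsequent handling constant. Agreement for both markers would justify 25 µL at that input, whereas a higher percentage in 100 µL would rule it out. I would approve the booking with the shared tube changed to 100 µL.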